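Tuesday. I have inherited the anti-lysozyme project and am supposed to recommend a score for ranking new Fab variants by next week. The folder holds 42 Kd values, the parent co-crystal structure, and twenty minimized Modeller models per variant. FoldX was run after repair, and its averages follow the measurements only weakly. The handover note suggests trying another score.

I can't blame FoldX yet, because that spreadsheet grades Modeller too. The template is close and the cleanup was careful, but whatever all twenty models get wrong stays in the average. I'll make twenty Rosetta models per variant, parent included, with the same template and minimization, then run FoldX and a few other quick scores on both sets. I'll correlate the means with RT ln Kd, bootstrap over variants, and check the winner on some I've kept back. Improvement isn't guaranteed, but my recommendation must name a builder alongside the score.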